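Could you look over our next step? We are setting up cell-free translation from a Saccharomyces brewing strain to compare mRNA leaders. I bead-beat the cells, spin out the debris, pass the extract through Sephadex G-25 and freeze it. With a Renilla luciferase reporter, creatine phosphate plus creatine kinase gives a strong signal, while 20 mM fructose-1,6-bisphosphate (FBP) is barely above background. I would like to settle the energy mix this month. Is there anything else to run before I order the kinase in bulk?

Make a batch that skips the G-25 column, and repeat the comparison before ordering. Creatine phosphate and its kinase regenerate ATP on their own, but FBP needs the extract's glycolysis, and the column probably removes small molecules that pathway requires. Adding back NAD and phosphate does not appear to repair this.

1. Bead-beat cold, then clarify at 1,500 g for five minutes and 8,000 g for ten. Desalt only half.
2. Test each energy source in each half, starting at 20 mM with 35% lysate. Keep Renilla throughout and include no-template controls.
3. Include supplements only if they help. NAD can lower yield in crude lysate.
4. Tune FBP jointly with magnesium, buffer, nucleotides and potassium, and tune the creatine system separately.
5. Confirm in independent lysates, and adopt crude lysate with FBP if it matches or beats your best creatine condition.

In Pichia, leaving lysate unfiltered can take FBP from losing to roughly double the creatine yield. That evidence is thin, and although FBP works in Saccharomyces, it is not known to win there. Your split batch will test that.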